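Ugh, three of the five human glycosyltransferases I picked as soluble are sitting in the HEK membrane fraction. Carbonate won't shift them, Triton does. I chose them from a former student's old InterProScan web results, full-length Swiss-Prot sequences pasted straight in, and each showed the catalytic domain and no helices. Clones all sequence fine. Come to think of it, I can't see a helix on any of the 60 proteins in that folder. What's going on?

Most likely those three are membrane-anchored, and the student's results are missing their transmembrane predictions. Around 2013, web InterProScan could return domains but silently omit helices for sequences identical to a UniProt entry, probably because it served stored matches that excluded licensed predictors such as TMHMM. Pasted Swiss-Prot sequences fit that, though unticked predictors or dropped rows would look the same. None in 60 points strongly to missing predictions, since most human Golgi glycosyltransferases are type II membrane proteins, with a short cytoplasmic tail, one helix, a stem and the catalytic domain. Resisting carbonate and dissolving in Triton is just how they should behave.

The quickest check is to open the five UniProt entries and look for "Signal-anchor for type II membrane protein" near the N terminus. Then run all 60 directly through DeepTMHMM or Phobius, treating the old negatives, including signal peptides, as undetermined until then. Look closely at your two soluble ones too, as they could be truly anchorless or clipped in the stem.

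For soluble enzyme, remove the tail and helix, typically the first 30 to 60 residues, and add a cleavable signal peptide such as Ig kappa, followed by a His or Strep tag. Keep them in the secretory pathway, because many need disulfides and N-glycans to fold. I'd try two starts each, one just after the helix and one about ten residues before the folded domain in the AlphaFold model, keeping conserved cysteines. Harvest medium four to six days after transfection and blot it beside the cells. Check the Moremen lab's glycoenzyme collection at DNASU first, as secreted versions may already exist.

If secretion is poor, try an N-terminal GFP or Fc fusion and check whether the enzyme needs a partner, as C1GALT1 needs Cosmc. If one proves multipass, or you only need activity, keep it full length and assay microsomes or a 1% Triton or DDM extract.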